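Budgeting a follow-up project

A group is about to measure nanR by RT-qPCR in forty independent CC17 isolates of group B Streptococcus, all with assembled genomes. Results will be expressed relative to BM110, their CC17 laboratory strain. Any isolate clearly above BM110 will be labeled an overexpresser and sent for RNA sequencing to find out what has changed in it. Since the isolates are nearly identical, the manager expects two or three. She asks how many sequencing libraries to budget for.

Each relative expression value arises by dividing an isolate's normalized transcript level by the calibrator's. Anything peculiar to the calibrator therefore enters all forty results.

BM110 has such a peculiarity. About 91% of CC17 isolates carry the restriction-modification system SagCOH1II, which destroys incoming DNA and methylates a site just upstream of nanR, raising its transcription. BM110 lacks it, so it transforms readily and expresses nanR like a deletion mutant. A shared core genome conceals this difference.

Let the noncarrier level be L and the carrier level be F × L. Dividing by BM110 gives about 1 for noncarriers and F for carriers. With prevalence p, the expected number at F is n × p, here 40 × 0.91, or about 36. If the assay resolves that difference, the proposed rule will send some 36 ordinary isolates for sequencing. The budget needs a better definition of unusual.

1. Search each assembly for the system, counting only intact coding sequences.
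2. Digest genomic DNA with an enzyme blocked by its methylation. Active carriers should resist, while BM110 should be cut.
3. Check that the recognition motif is present upstream of nanR, using methylation-aware sequencing if its modification is in doubt.
4. Run cDNA dilution series on a carrier and BM110. At full efficiency, a normalized Cq that is d cycles lower means F = 2^d. Choose working dilutions accordingly.
5. Put both controls on every plate and group the results by carriage, treating isolates as replicates.
6. Flag only isolates that reproducibly depart from their own group. A noncarrier well above BM110, for example, needs another explanation.

The library count is the number flagged plus the two controls, multiplied by the cultures sequenced per strain. Commit the money after this screen. Evidence from natural CC17 noncarriers is thin, so check that yours really sit near BM110.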